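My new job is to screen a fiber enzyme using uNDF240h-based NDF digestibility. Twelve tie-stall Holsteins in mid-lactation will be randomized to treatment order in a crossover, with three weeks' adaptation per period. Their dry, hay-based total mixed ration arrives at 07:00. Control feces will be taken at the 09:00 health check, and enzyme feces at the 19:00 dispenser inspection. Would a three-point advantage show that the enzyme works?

Differences among cows would be the obvious objection, but each is her own control.

What bothers me is that each treatment comes with its own time of day. If the readout climbs and drops daily anyway, comparing two hours produces a difference with no treatment at all, and replication just makes it more convincing.

My readout depends on fecal marker concentration, which cycles, probably as eating and rumination move digesta in surges. The controls would be caught two hours after feeding, when it is low, and the treated cows at twelve, when it is high. An inert product could earn those three points.

I need to remember that, on a dry ration fed once each morning, marker and calculated digestibility tend to dip at 0–4 hours and crest around 12. I'll detach collection from both chores and sample every cow at 15:00, eight hours after feeding, for three days per period. If I can get help, I'll instead average samples from 19:00 and the next 07:00 delivery in both treatments. Either schedule should better represent the daily mean.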